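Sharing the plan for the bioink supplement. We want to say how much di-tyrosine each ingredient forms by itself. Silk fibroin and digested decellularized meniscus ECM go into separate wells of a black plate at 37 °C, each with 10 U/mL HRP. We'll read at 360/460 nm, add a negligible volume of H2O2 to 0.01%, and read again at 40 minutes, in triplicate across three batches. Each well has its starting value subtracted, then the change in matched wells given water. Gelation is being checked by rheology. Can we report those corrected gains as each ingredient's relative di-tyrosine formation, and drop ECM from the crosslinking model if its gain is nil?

The subtraction works only if di-tyrosine is the one thing whose fluorescence changes because peroxide was added. Starting values remove the initial background, and the water wells should cover drift, ordinary photobleaching and much of the scattering from collagen assembling at 37 °C. HRP's haem absorbs in this region and shifts its spectrum with peroxide, but at this enzyme concentration I expect that effect to be small.

The ECM itself worries me more. Meniscus is rich in long-lived collagen, carrying fluorescent crosslinks and glycation products that can survive decellularization and digestion, and 360/460 nm picks up that background well. Di-tyrosine is best excited near 315 nm and emits near 410 nm, so you are reading only its tail. Meanwhile, peroxide with HRP is a fairly indiscriminate oxidising system that could destroy or alter the existing fluorophores. That would happen only in the peroxide wells, so neither subtraction would remove it.

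Your corrected gain would then be new di-tyrosine signal minus lost native fluorescence, plus any other fluorescent oxidation products. Silk, with abundant tyrosine and comparatively little background, should still give a clear rise. ECM could read nil or negative while forming crosslinks. It may truly form few, because collagen is poor in tyrosine and pepsin removes the telopeptides holding much of it, but this assay cannot distinguish those explanations. Replicates would reproduce the bias, and rheology cannot identify the bond. ECM could also couple to silk tyrosines in the blend without doing much alone.

I cannot predict the size of the interference, but it is plausible enough that I would neither report these gains as relative di-tyrosine nor drop ECM on a nil result. Call them net fluorescence changes, and measure di-tyrosine by LC-MS after acid hydrolysis of peroxide and water samples, including the blend, before changing the model.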